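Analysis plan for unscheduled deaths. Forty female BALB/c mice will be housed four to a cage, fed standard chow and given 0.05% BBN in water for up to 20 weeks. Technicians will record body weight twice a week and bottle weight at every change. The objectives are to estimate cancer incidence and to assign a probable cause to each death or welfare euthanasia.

Wasting and death will be provisionally attributed to invasive urothelial carcinoma of the renal pelvis or ureter. We expect it in nearly nine tenths of evaluable animals by weeks 17–20, with frequent earlier losses. Bladder cancer should affect a fifth at most, so bladder sections alone would miss the cause. Every mouse, including any found dead, will have both kidneys, both whole ureters and the bladder sectioned. Chow will remain fixed because diet can change tumor site. Since supporting evidence is limited, final attribution requires upper tract invasion and normal drinking.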